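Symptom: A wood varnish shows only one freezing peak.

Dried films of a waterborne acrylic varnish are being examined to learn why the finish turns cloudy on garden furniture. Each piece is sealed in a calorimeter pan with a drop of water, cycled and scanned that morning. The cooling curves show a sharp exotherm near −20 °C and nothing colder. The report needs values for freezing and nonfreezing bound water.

Likely cause: The water has probably had too little time to enter the varnish. Even with thermal cycling, wetting a film in the pan can leave the freezing bound water peak absent and total bound water low by about a sixth to a half. The remedy is a week of immersion before loading.

1. Weigh fresh dry pieces of matching thickness and annealing history.
2. Submerge them in excess deionized water for seven days. Room temperature is a reasonable choice.
3. Weigh spare pieces daily. If their mass never levels off, use a fixed soak time and report it.
4. Seal a soaked piece in a hermetic pan. Subtract its dry mass from its loaded mass to obtain total water.
5. Heat, cool and heat between −60 and 60 °C at 5 °C/min, then analyze the next cooling scan. Heating merges the two kinds of freezable water into one peak.
6. Integrate the free water peak near −20 °C and the freezing bound water signal at about −40 to −50 °C, including both parts if it splits.
7. Divide each heat by the crystallization enthalpy to obtain a mass, and state the value used. The conventional 334 J/g inflates total bound water, because water freezing at −20 °C releases only about 290 J/g.
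8. Subtract free water from total water to obtain total bound water. Subtract freezing bound water from that to obtain nonfreezing water. Divide each by dry polymer mass.

Confirming the fix: Bound water should roughly track the uptake found by weighing. If the cold peak is still absent, extend the soak before reporting zero. This advice rests on a narrow range of acrylics, so watch your varnish's weight curve, and check any faster preparation against pieces immersed for a week.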